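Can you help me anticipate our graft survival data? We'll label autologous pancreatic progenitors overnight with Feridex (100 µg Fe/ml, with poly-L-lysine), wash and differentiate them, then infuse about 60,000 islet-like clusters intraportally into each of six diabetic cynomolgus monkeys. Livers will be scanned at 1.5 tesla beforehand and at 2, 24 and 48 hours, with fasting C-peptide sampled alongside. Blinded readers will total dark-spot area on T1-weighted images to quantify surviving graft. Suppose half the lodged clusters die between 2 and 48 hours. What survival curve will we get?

You will probably get a nearly flat curve, suggesting close to full survival at 48 hours even though half the clusters have died.

The dark spots report iron, which disturbs the local magnetic field whether or not its host cell is alive. When a cluster dies, its iron stays in the debris or is taken up by nearby Kupffer cells and other macrophages. For the signal to track death, that iron would have to disappear within hours, whereas clearance takes days to weeks or longer. Each spot also blooms well beyond its cluster, so even partial iron loss need not shrink it proportionally. Blinding cannot help, because live and dead deposits look alike.

Fasting C-peptide will not reliably correct the curve this early, since dying cells release their stores and can raise it temporarily.

Use these scans to show delivery and location. To measure early survival, examine timed liver biopsies with insulin, cell-death, iron and CD68 staining, then assess function with stimulated C-peptide after a few weeks.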